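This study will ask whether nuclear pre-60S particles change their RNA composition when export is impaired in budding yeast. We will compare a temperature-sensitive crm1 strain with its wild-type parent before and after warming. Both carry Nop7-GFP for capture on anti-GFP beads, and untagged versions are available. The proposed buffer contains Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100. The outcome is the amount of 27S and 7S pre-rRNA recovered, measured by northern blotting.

We will use the standard buffer as proposed. It can fail when the measurement depends on Crm1 remaining bound to pre-ribosomes, in which case a phosphate/NaCl formulation with EDTA, fluoride, vanadate and NP-40 is preferable. Our bait is the assembly factor Nop7, and Crm1 enters the design only as a mutation. No exportin contact needs to survive purification, and keeping magnesium helps preserve the particles we want to examine.

1. We will grow independent cultures of each strain to mid-log phase and harvest them before and after an identical temperature shift. Untagged cultures will be handled alongside them.
2. Cells will be broken in cold standard buffer with protease and RNase inhibitors. Cleared extracts will be matched by A260, and a portion of each will be saved as input.
3. Extracts will be bound to equal volumes of anti-GFP beads at 4°C and washed in the same buffer. Binding times and washes will be identical across samples.
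4. A fixed share of the beads will be blotted for Nop7-GFP. RNA will be extracted from the remainder and from the inputs.
5. Northern blots will be probed for 27S and 7S. We will also probe for 20S, which belongs to pre-40S particles and should remain near background.
6. A batch will be accepted if the unshifted wild type yields both bait and clear 27S enrichment over the untagged control. Otherwise, we will check extraction, RNA integrity and capture before repeating it.
7. We will subtract background, express each RNA relative to recovered bait, and compare the change on warming between genotypes. Input levels will be reported alongside, so that altered precursor abundance is not mistaken for altered association.

We will show each biological replicate and the spread among them. Conclusions will concern the RNA content of Nop7 particles when export is impaired, and will make no claim about whether Crm1 physically binds them.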